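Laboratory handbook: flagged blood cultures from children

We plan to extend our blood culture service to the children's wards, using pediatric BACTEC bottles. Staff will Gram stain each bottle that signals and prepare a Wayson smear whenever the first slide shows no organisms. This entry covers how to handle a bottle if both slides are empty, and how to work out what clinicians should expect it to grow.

Do not predict from the ordinary isolate list, because stains miss some species much more than others. In adult BACTEC FX cultures, about one doubly negative culture in eight grows, and roughly half the isolates are yeasts, nearly all Candida albicans. These proportions are not established in children, so begin with the precautions below and measure ours.

1. Subculture the bottle and return it to the instrument. Growth can reveal what both slides missed.

2. Tell the clinician that no organisms were seen and that candidemia remains possible. An unqualified negative could be mistaken for an exclusion.

3. Record each stain result separately from the final identification. The second stain helps unevenly, recovering most missed Gram-negative bacteria in adult cultures but only about a fifth of missed yeasts.

4. Collect at least a year of flagged cultures, since double misses are uncommon. For each species, count those seen on Gram (A), seen only on Wayson (B) and seen on neither (C).

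5. Calculate the Gram miss rate, (B + C)/(A + B + C), the Wayson recovery rate, B/(B + C), and the double miss rate, C/(A + B + C). Keeping species separate matters most, because a pooled figure conceals the weak spots. Even yeasts differ, with C. glabrata and C. parapsilosis rarely missed in adults.

6. Compare each species' share of all double misses with its share of all positives. A larger share of the misses identifies an organism that the ordinary list understates.

7. Repeat the tally once per patient episode. One child with persistent candidemia could otherwise inflate the yeast share.

8. If C. albicans is over-represented across patients, try acridine orange first. It requires a fluorescence microscope and may show more yeasts. Continue to subculture and reincubate whichever stains are in use.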